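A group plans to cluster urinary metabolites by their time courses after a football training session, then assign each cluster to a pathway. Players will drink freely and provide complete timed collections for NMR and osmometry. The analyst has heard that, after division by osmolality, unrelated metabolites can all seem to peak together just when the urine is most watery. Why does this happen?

The shared peak can come straight from the shared divisor. Write a reading as C = kOˢ, where O is osmolality and s is the slope on logarithmic axes. Division gives C/O = kOˢ⁻¹.

When s is one, dilution cancels. When s is zero, the result is k/O, and a fourfold drop in osmolality produces a fourfold rise. All such readings trace the same curve, so they cluster together regardless of pathway. That much is certain.

Why a reading stays flat to begin with is less clear. A few NMR metabolites can do so, perhaps owing to volatility during preparation, though background or contamination would fit as well.

The derivation supplies the check. Estimate s from raw concentrations, both across all samples and within each time, and inspect weak peaks for quantifiability. Dilute pooled urine serially, with water blanks. If an analyte dilutes correctly there yet stays flat in players, examine concentration times volume for a real increase.

Try removing broadly unreliable analytes and those with a narrow range unrelated to osmolality, and cluster only what remains.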